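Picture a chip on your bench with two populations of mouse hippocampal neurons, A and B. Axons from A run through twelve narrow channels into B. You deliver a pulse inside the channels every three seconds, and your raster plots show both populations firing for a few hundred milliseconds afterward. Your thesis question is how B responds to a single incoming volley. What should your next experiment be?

An axon stimulated partway along its length carries spikes in both directions. The backward spikes ignite A, which then sends B a second helping of input. So you must stop A from bursting, and you must do it with its axons still working.

Many of you will suggest tetrodotoxin in A. Expect that to cost you most of B's evoked responses, perhaps ninety percent, while B chatters away spontaneously as though nothing had happened. We think the drug reaches the stimulation site even when calculations say the flow should hold it back, although direct evidence is lacking.

Now, what does a burst need that conduction does not? It needs synapses. Put CPP and CNQX into A, each at 50 µM, to block fast glutamate transmission. Fill B about 2 mm higher to protect its receptors, wait 20 minutes, and replay your pulses.

Tally spikes between 10 and 300 ms against baseline and a sham exchange. You have succeeded if A stops bursting and B still answers. Remember that this answer includes B's own recurrent activity, so you cannot call it monosynaptic.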